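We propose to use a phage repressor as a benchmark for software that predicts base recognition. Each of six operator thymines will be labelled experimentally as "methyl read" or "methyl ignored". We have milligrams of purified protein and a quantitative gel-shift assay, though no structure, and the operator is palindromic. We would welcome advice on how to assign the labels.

Review: The natural choice is to take each methyl away and see whether binding suffers. My concern is that a total can hold steady while something else supplies the missing share. Bacteria engineered to insert phosphoserine at a stop codon illustrate this: in strains that cannot terminate there, ordinary amino acids go in instead, and good yield conceals the failure.

Your total is binding energy. Replacing thymine with uracil can leave it almost intact at a recognised methyl, probably because the complex adjusts and compensates. Nobody knows how common this is, but each false "ignored" would penalise a correct prediction.

Please measure T:A, U:A, C:G and 5-methyl-C:G at each position, altering one half-site only. Calculate both RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], and compare DNase I patterns of free and bound duplexes. Methylcytosine rescue with a normal footprint supports "read". Reserve "ignored" for two null comparisons with matching footprints, and enter "unresolved" if both cytosine duplexes lose specific binding.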